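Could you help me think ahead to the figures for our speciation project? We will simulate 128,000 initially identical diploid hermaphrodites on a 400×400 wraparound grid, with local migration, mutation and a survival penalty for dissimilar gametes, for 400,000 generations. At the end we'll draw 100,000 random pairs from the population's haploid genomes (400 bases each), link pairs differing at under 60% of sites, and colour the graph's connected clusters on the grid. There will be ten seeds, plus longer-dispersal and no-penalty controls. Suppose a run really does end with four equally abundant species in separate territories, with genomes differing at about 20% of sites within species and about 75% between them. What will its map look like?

The 60% threshold separates these species cleanly, since essentially every sampled pair within a species will link and essentially none between species will. The concern is whether enough pairs are drawn to hold each species together.

There are 256,000 haploid genomes, or 64,000 per species. Only a quarter of the 100,000 random pairs fall within a species, giving about 25,000 links, or roughly 0.2 links per genome. A random graph needs an average above one before a large connected cluster appears, and roughly eleven or more to connect all 64,000 members. The sampling therefore falls far short. About 82% of genomes will have no link, and the rest will form mostly pairs and triplets, with the largest clusters holding roughly ten. That makes about 231,000 clusters, and dropping unsampled genomes still leaves over 100,000. Other seeds and the controls will also fragment, since even a single species would average only 0.78 links per genome.

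The map will look like confetti, or be mostly blank if singletons are hidden, rather than showing four coloured territories. Each tiny cluster will lie within one territory, but its arbitrary colour will not reveal that. To recover the species, compare all pairs among about 1,000 sampled genomes, cluster those, and assign every remaining genome to its closest cluster representative. Alternatively, draw roughly ten million random pairs. Either approach should show the four territories.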